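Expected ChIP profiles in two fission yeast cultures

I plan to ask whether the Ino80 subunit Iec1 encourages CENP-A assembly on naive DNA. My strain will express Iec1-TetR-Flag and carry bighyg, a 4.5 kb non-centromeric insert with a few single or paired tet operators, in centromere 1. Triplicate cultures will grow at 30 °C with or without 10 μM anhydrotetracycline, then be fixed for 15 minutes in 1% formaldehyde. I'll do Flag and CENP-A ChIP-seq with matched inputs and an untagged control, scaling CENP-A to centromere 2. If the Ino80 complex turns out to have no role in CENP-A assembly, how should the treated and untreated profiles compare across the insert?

I start with what the drug switches. Ordinary TetR binds its operators without anhydrotetracycline and releases them with it, so I am comparing tethered and untethered Iec1 in one strain. In both cultures the insert sits within a centromere, so some CENP-A may spread in from its flanks anyway.

Could the bound fusion disturb nucleosomes enough to admit CENP-A without any remodelling? That would worry me with a long, dense operator array. Here, a few operators of about 19 bp cover roughly a few percent of the 4.5 kb. They might shift an adjacent nucleosome, but a broad gain would require sustained H3 replacement across a good part of some 25 to 30 nucleosomes, which such sparse binding is unlikely to cause. A TetR-Flag control would be useful mainly if a gain appeared.

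If Ino80 has no role, I therefore expect essentially overlapping CENP-A profiles after scaling to centromere 2, with any baseline signal probably higher near the insert's edges. The Flag profiles should differ, showing operator peaks in untreated cells that fall towards the untagged background with the drug, which confirms that the tether switched.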